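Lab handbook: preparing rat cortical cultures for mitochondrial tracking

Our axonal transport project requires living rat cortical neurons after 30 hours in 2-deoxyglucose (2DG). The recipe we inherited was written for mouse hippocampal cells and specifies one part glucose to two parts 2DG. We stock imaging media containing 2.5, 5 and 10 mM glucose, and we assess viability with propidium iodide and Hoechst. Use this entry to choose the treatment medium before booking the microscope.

1. Incubate cells for 30 hours at each glucose level without inhibitor. This reveals harm from glucose shortage itself, but a level that passes may still fail with 2DG present.
2. Test glucose/2DG at 10/20, 5/10 and 2.5/5 mM. This step matters most, because equal proportions do not give equal toxicity. The weakest mixture may kill the most cells, possibly because too little glucose gets through.
3. Pair each mixture with the same glucose plus mannitol in place of 2DG, so that osmotic effects are matched.
4. Calculate death as propidium iodide-positive nuclei per Hoechst-positive nucleus, using several independent cultures. The expected trend comes from limited mouse hippocampal evidence, and even 10/20 needs checking in rat cortex.
5. Choose a mixture with control-level death and extend it to 48 hours to establish a margin. If none passes, try extra glucose, because thinning both sugars may deepen the shortage.
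6. Look for reduced NADH/NAD+ about two hours into the chosen treatment, since survival cannot show whether glycolysis was inhibited.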